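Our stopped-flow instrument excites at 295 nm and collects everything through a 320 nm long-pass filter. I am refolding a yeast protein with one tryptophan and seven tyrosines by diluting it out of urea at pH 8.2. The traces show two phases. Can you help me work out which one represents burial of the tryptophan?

At pH 8.2, your filter may be passing tyrosinate emission too. Folding can lower a tyrosine's pKa enough to ionize it, creating a species that absorbs at 295 nm and emits at 340-345 nm. Either phase could report that event. Repeat the shots under matched conditions with a tryptophan-free mutant that still folds. If it gives negligible fluorescence throughout, both phases belong to tryptophan. If it fluoresces, substitute 7-azatryptophan at the original site, excite at 310 nm and collect near 380 nm, confirming unchanged folding kinetics and no signal from unlabelled protein.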